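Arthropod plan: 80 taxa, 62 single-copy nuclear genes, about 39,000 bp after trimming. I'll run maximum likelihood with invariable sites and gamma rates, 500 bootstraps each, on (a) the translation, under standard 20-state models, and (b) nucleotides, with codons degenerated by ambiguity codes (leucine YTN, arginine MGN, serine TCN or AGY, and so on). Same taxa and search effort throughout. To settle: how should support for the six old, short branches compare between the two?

Both treatments aim to discard synonymous change and retain amino acid replacements, which suggests that they should give similar support. They do not, however, contain the same information. Degeneration keeps serine as two classes, TCN and AGY, whereas translation merges them into one state.

That distinction could matter more than one amino acid in twenty suggests. The classes differ at both the first and second codon positions, so switching requires either a double mutation or passage through threonine or cysteine. At conserved serine sites, such switches are slow compared with ordinary synonymous changes and can preserve ancient splits. Of about 13,000 codons, roughly 700–900 per complete sequence would be serine. A short, old branch may rest on a net advantage of only a few to a few dozen changes, so a handful of consistent serine switches could move its bootstrap considerably. The protein analysis sees none of them, while the nucleotide analysis scores each at two sites.

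That double scoring also treats linked changes as independent, so some of the additional support may be inflated, and convergent switches would be overweighted too. In the opposite direction, degeneration loses some information because YTN overlaps phenylalanine and MGN overlaps AGY serine. Those distinctions involve single-step changes that are more readily overwritten, so their loss is unlikely to offset the serine contribution at this depth.

The likeliest result is broadly similar topologies, but noticeably higher support for most of the six branches from the degenerated nucleotides, possibly by tens of bootstrap points for some. Weaker amino acid support would not in itself indicate conflict. To establish the cause, recode all serines identically in the nucleotide matrix, which should lower support, and analyse the proteins with a 21-state model separating the serine classes, which should recover much of it without counting each switch twice.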